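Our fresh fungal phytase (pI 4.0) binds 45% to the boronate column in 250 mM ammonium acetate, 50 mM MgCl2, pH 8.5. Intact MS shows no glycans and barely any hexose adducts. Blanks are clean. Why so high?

I suspect nonspecific binding promoted by both the magnesium and the high ammonium acetate. Your phytase is strongly negative at pH 8.5, and salt may screen its repulsion from the anionic boronate. Proteins differ, so test in this order:

1. Omit the MgCl2 and load in 100 mM ammonium acetate alone, pH 8.5. Elute with 400 mM sorbitol in that buffer, since less can leave protein behind. Vary the acetate to minimize binding of fresh phytase while keeping runs repeatable, which may fail below about 100 mM.
2. If binding persists, try 5 to 10% acetonitrile, column permitting, to weaken hydrophobic contact with the phenyl ligand.
3. Separately, titrate in Tris, starting around 25 mM, to shield the boronate from weak protein interactions.

Include a deliberately glycated sample to check that real binding survives: its flow-through should show little +162 Da protein by MS. If nothing helps, run MS on the collected bound fraction before and after PNGase F, since heterogeneous glycoforms can escape intact MS if your host glycosylates.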